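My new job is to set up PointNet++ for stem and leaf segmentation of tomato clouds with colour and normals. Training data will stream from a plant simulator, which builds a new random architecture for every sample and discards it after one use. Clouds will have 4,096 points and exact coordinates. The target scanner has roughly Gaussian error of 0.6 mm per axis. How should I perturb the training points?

My first thought is to copy the instrument's error, but that can be a poor guide when noise must also restrain overfitting. A model that revisits a few examples can store their particulars. With a few dozen tomato clouds, realistic jitter barely helps, while a shape-destroying 4-11% of height can help considerably, probably by making memorised positions worthless.

That explanation needs the same plants to come round again. Mine never do. Each is seen once, so remembering its stem coordinates earns the network nothing on the next batch.

What remains for the noise to do is make perfect simulated points resemble measured ones, and the scanner specification is the right guide for that. I'll add Gaussian jitter of 0.6 mm per axis to the simulated coordinates and start training.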